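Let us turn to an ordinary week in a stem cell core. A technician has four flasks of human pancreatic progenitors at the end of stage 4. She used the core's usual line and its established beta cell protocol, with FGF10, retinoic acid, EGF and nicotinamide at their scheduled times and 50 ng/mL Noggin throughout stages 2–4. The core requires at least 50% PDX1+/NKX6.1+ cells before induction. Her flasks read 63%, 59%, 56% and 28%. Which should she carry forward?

She should take the first three. You may remember that double-positive counts sometimes flatter a culture. That concern arises when progenitors are made without BMP inhibition, because the counted cells can also express intestinal genes such as CDX2 and then yield very few endocrine cells. In that situation you would measure CDX2 within the double-positive gate.

Now look at her medium. Noggin is a BMP inhibitor, and it was present for the whole passage from endoderm to progenitor. She is also running a familiar line on an unchanged protocol. She has no particular reason to suspect that hidden population, and the ordinary count answers her question.

Here is how she completes the job. First, she confirms that each sample was well dissociated and representative of its flask. Second, she checks that debris, doublets and dead cells were excluded from the analysis. Third, she checks compensation and places the PDX1 and NKX6.1 boundaries using a negative control, such as definitive endoderm, keeping the same gates for all four samples. Fourth, she divides the double-positive events by all the live single cells and compares each result with the core's requirement.

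Provided those checks hold, the flasks at 63%, 59% and 56% pass. The flask at 28% falls well short, so she sets it aside and looks through its records for an explanation, starting with endoderm quality, seeding density and feeding times.

Finally, she starts the standard endocrine induction on the three passing flasks and records C-peptide/NKX6.1 at the end, as she would for any run. No progenitor stain guarantees the final yield, but nothing here calls for an extra antibody panel or a new round of optimization. She can change the medium today.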